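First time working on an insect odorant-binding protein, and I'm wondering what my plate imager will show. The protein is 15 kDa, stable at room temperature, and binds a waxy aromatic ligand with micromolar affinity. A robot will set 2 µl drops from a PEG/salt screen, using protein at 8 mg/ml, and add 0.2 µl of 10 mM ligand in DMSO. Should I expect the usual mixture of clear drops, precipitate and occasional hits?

Best answer: You have a second ingredient that can become insoluble, and it arrives in a solvent that is about to be swamped with water. Waxy materials tend to separate when that happens, as the diluted solvent retains little of its strength.

Each drop starts with about 0.9 mM ligand and only 0.24 mM protein, so binding is unlikely to mop it all up. I'd suspect more cloudy wells and fewer hits than normal. The images could persuade you that the protein is too concentrated when the solid is really ligand.

In kinase co-crystallization, an inhibitor that is clear in DMSO can precipitate badly enough to prevent growth, and reformulating the stock can fix it. To learn whether your ligand also precipitates, run a row with buffer instead of protein. If that clouds heavily, try a new solvent before using less ligand. Make it 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and dispense the same 0.2 µl. Treat this as a first guess, with ligand-free drops to test the protein's tolerance. The micelles that probably keep the ligand dispersed may also reduce its free concentration, so check what occupies the pocket with an omit map.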